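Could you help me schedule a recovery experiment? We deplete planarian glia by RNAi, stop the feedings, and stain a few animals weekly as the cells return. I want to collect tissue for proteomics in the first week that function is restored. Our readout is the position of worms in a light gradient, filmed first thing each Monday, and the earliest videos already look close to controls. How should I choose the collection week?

Those videos could make you collect too early, because glia-depleted worms can navigate well when rested yet falter after sustained stimulation.

Each week, assay recovering worms, still-depleted worms and controls. Then give them 20 minutes of orbital shaking (50 to 100 rpm) under a direct LED, at a steady temperature and settings controls tolerate, and immediately assay again. Keep animals that never reach darkness. Calculate each group's change in position and subtract the control change. Collect when recovering worms withstand the challenge about as well as controls while still-depleted worms remain impaired.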